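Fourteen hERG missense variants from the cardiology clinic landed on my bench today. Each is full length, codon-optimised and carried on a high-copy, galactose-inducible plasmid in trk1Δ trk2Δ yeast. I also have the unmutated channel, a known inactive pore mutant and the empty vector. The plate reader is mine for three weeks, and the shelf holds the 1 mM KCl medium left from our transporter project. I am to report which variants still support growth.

That leftover medium would probably make all fourteen look dead, along with the unmutated channel. hERG opens on depolarisation, and yeast sits at around −200 mV, so the channel is presumably shut most of the time. That explanation is untested, but the practical point is that hERG only modestly reduces the need for potassium. I have to select just below the host's own growth threshold, probably at 5–10 mM KCl. Labs have had mixed results with this rescue, so my first run will check it here.

1. I will prepare the actual assay base at 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl, since ammonium, pH and stray potassium can move the threshold. It will be inducing medium, buffered to pH 6.0 without potassium.
2. I will pregrow unmutated hERG and empty vector with 100 mM KCl, wash them thoroughly, and inoculate replicate wells at OD 0.05.
3. I will record for four to five days at room temperature, and use 30°C only after verifying rescue there.
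4. For each well, I will take the slope of ln(blank-corrected OD) against time. At each concentration, I will subtract the vector's rate from hERG's.
5. I will choose the largest reproducible difference at which the vector remains nearly flat. My placeholder until then is 7.5 mM.
6. I will score the variants against both controls at that concentration. The pore mutant goes in too, because it is not established that this assay distinguishes patient variants.
7. I will check that every strain grows similarly at 100 mM. Poor growth there would suggest toxicity or an unhealthy culture.

If both controls are flat under selection but grow at 100 mM, I will raise the potassium. If both grow, I will lower it. Yeast with intact transporters cannot validate my choice, because it grows even on trace potassium.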